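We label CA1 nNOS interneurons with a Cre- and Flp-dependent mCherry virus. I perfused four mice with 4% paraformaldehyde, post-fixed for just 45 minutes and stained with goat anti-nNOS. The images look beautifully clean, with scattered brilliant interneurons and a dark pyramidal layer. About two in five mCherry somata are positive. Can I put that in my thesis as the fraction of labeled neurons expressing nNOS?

Your dark pyramidal layer catches my attention. CA1 pyramidal cells contain nNOS that appears after light fixation, so your preparation is probably missing antigen elsewhere too. The brilliant interneurons only show that strong expressers are detectable. Despite the quick post-fix, perfusing with 4% may have cost you around half your positive somata.

Repeat the measurement with brief 1% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4, as the only fixative. Timing is not established, so immerse fresh blocks for one, two and four hours at 4°C, and adopt the earliest point with intact structure and mCherry throughout. Rinse immediately, cryoprotect, freeze and section at about 50 µm. Run your old tissue in the same staining batch, since the gain with your antibody is uncertain.

Pyramidal dendrites should now stain, so verify each overlap in thin optical sections. For each mouse, divide double-positive somata by all mCherry somata and multiply by 100. State the fixation and call this a lower bound, because some cells show nNOS only in processes. If overlap stays low, test for leak in injected mice lacking Cre or Flp.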